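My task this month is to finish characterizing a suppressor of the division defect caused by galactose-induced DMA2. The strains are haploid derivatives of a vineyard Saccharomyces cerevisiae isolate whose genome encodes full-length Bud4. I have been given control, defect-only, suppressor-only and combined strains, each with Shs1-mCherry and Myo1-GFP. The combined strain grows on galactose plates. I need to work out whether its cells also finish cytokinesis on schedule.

The parent already makes full-length Bud4, so nobody had to alter that gene for imaging. I would need a second set of strains in W303, where repairing the native truncation can change whether a suppressor restores division. Here the intact allele is the native one, and my four strains can serve for every assay.

I will synchronize them in G1, add galactose half an hour before release and follow DNA content into the second cycle. First I need to see the defect in the unsuppressed strain. Then I can ask whether the suppressor brings back 1C cells and prevents 4C accumulation.

I will film the same strains at roughly two-minute intervals, marking collars as split, cleared or persistent and noting constriction separately. Rebudding will distinguish failed cytokinesis from mitotic arrest. Dilution spots with and without galactose will cover longer-term growth.

I can read these results together directly. If clearance, constriction and 1C recovery keep pace with the control, I will report timely rescue in this isolate. Constriction without 1C recovery would send me to examine septation and separation.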